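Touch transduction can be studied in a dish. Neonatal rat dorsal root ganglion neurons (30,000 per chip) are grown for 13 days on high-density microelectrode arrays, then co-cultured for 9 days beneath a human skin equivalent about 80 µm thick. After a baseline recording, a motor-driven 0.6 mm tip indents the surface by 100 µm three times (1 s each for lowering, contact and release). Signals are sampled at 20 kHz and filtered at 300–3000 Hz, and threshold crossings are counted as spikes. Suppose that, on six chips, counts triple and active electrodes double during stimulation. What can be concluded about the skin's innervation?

If we draw this to scale, the skin is about 80 µm thick and the tip travels 100 µm. Even allowing a few tens of micrometres for the neuronal layer, we are crushing nearly everything beneath the tip, and may be loading the chip itself.

That gives us two sources of counts that need no innervation. First, pressure and movement at the electrodes can produce electrical transients. The motion is slow, but contact, slipping and motor vibration can all reach the 300–3000 Hz band, and threshold counting accepts them. Second, squashed cell bodies and neurites on the array can fire through their own mechanosensitivity or through injury. At this compression, either could readily triple counts and double active electrodes, and would recur on all six chips.

We therefore cannot conclude that the skin is functionally innervated, since direct loading of the neurons and electrodes is the likelier explanation. We should repeat the press on skin-covered chips without neurons and under tetrodotoxin plus lidocaine, since these neurons have tetrodotoxin-resistant channels. Then we should use thicker skin or indentations of roughly 10 µm, sort the spikes, and compare with freshly placed, uninnervated skin. Staining sections would show whether fibres actually entered.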